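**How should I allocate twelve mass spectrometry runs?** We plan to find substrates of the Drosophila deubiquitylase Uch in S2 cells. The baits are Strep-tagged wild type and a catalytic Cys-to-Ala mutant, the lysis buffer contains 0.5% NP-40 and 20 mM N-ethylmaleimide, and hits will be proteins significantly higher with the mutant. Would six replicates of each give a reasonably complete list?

**Best answer:** Most people would worry about ubiquitin being stripped off in the lysate, but your N-ethylmaleimide addresses that. Completeness depends more on your having only one way to qualify. When selection rests on a trait that some true positives lack, replication just excludes them more confidently. Vaccine developers risk this by demanding visible particles from antigens fused to assembling peptides, since an apparently unassembled fusion can immunise very well.

Your required trait is tighter binding to inactive enzyme. The equivalent mutant of human UCHL3 loses Ku80, an in vitro substrate that wild type recovers, probably because free ubiquitin lodges in the active site. That is one enzyme, so for flies it is only a suspicion, but your list could omit every substrate of that sort.

Run four replicates each of wild type, mutant and tag alone. Beforehand, blot a pilot for ubiquitin, keeping 8–17 kDa on the gel: strong mutant-specific bands there would warn of plugging, while a high smear would fit trapping. Then test each bait separately against the tag and accept discoveries from either. This will show whether you have reproducible wild-type-only binders, and any you find should go forward as candidate substrates.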